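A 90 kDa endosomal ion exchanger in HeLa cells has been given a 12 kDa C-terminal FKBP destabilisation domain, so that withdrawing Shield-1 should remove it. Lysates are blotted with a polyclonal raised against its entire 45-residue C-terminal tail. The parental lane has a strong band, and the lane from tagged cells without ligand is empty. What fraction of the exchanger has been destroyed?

Band intensity arises as S = k × P, where P is protein abundance and k is detection efficiency. Fusion can drive a tail serum's k to zero despite denaturation, plausibly by removing the free carboxyl end, though nobody knows how often. Then S is zero for every P, and your fraction is undetermined.

First establish that k is positive: probe Shield-1-treated tagged cells with an antibody directed away from the tail, and require a band near 102 kDa. With that antibody, k cancels between tagged samples, so loading-normalised, linear signals give depletion = 1 − S(without ligand) / S(with ligand).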